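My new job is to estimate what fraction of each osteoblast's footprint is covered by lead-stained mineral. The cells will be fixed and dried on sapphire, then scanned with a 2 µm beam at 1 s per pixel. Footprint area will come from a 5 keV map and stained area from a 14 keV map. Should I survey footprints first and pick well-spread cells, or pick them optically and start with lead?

The top and bottom of my fraction come from separate exposures. A ratio like that holds only if the object stays the same size, and the act of measuring can itself change the size.

Even fixed, dried cells can shrink while being scanned at 5 keV, probably from radiation dose. If the stained regions contract with the cell, surveying first would have me dividing a reduced area by a footprint recorded partly before the contraction. I'd underestimate coverage, and no fiducial would rescue it. I don't know whether mineralised patches would contract, and other groups' results on shrinkage are mixed anyway, so this needs checking.

I'll pick cells optically, photograph them, and finish all the 14 keV maps first, saving full spectra. The 5 keV maps come last, with dwell cut as far as trials on spare cells allow, because shrinkage during that scan could now inflate my fraction. Afterwards I'll rephotograph and compare edges. If they have moved by more than about a beam width, I'll take the footprint from the original photograph or the first scan's zinc.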